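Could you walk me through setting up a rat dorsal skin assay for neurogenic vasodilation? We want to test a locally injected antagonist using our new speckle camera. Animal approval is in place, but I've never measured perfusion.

I'd use intradermal capsaicin as the stimulus and compare antagonist with vehicle within each rat. Establish a repeatable capsaicin response first.

1. Clip and depilate the back a day ahead so irritation settles.
2. Anaesthetise, typically maintaining on 1.5 to 2% isoflurane, and hold core temperature at 37°C. Keep both steady because they alter perfusion.
3. Fix the camera's distance and exposure, exclude draughts and changing light, and average to one image every few seconds to reduce breathing artefact.
4. Mark four sites at least 2 cm apart, paired across the midline, and record ten stable minutes.
5. Inject 25 to 50 µL of antagonist or vehicle through a 30G needle, randomised and blinded. Allow 15 to 20 minutes for injection hyperaemia to fade.
6. Challenge with capsaicin or its vehicle, covering all four combinations. Pilot roughly 1 to 30 µg in 20 µL and choose a submaximal dose.
7. Record for 30 to 45 minutes, then integrate the rise above baseline in fixed regions, counting each rat as one replicate.

Use each site once because capsaicin desensitises. CGRP(8-37) is a useful positive control for blockade, best coinjected as it is short acting. If needle responses swamp the signal, switch to topical capsaicin. If control responses shrink as antagonist dose rises, suspect systemic spread and use separate animals.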